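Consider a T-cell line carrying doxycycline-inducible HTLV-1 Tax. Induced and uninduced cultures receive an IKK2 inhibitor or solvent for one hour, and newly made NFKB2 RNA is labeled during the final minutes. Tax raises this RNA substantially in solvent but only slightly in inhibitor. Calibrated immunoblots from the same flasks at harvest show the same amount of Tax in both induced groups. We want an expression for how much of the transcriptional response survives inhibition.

A target's induction reflects both how much Tax is present and how well Tax can signal, and in T cells NF-κB blockade can reduce both. The pathway helps keep Tax protein stable, so an inhibitor, dominant-negative IκBα or an NF-κB-defective mutation may each deplete it with little change in its mRNA. We can derive when that matters.

1. Let F(T) be the fold induction in uninhibited cells containing an amount T of Tax protein. Because a fold change of one means no response, the induced component is F(T) − 1.
2. Let the solvent culture contain T₀ and the inhibited culture T₁. If inhibition leaves a fraction R of the response to a given amount of Tax, the observed fold change Y satisfies Y − 1 = R × [F(T₁) − 1].
3. Rearranging gives R = (Y − 1) / [F(T₁) − 1].
4. The customary calculation uses the solvent culture as its denominator. It therefore returns R × [F(T₁) − 1] / [F(T₀) − 1]. When Tax falls, the extra factor can drop below one and exaggerate pathway dependence. Since F may be nonlinear, finding F(T₁) would then require a Tax titration in uninhibited cells.
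5. Here the immunoblots show that T₁ = T₀. The extra factor equals one, and the solvent culture already supplies the correct denominator.

The customary calculation thus holds, with no titration. For each replicate, divide the normalized nascent RNA signal in induced cells by that in uninduced cells given the same treatment. Then compute R = (inhibitor fold change − 1) / (solvent fold change − 1), and report its mean and spread. Strong induction in solvent keeps the denominator safely above zero, and a small R supports a role for NF-κB downstream of Tax.

Tax depletion has not been seen uniformly across laboratories, so verify the equality in step 5 afresh for a longer exposure or another cell line.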